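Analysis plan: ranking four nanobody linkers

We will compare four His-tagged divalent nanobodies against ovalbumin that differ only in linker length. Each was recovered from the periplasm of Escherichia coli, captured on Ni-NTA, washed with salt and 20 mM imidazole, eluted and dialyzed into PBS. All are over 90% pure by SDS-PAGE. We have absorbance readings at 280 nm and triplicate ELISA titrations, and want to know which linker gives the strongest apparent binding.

Gel purity can mislead when a protein is secreted by Pichia pastoris, particularly after methanol induction, because a yellow pigment may stay bound through ordinary washes. That situation calls for an on-column wash with the detergent lauryldimethylamine N-oxide at 1%. These nanobodies were made in E. coli, so that source of pigment is absent and the existing purification stands. We will calculate concentrations from absorbance at 280 nm and each construct's extinction coefficient, fit four-parameter logistic curves, and rank the linkers by half-maximal binding concentration, reporting confidence intervals.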